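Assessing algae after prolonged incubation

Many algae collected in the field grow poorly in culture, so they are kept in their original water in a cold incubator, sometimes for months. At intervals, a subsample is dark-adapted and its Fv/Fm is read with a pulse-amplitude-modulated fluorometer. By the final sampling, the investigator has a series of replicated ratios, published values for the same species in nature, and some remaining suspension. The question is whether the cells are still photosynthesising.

Run a rapid light curve before describing the cells as active. Long-incubated algae can retain an Fv/Fm near 0.5, typical of active field populations, while showing no measurable electron transport. The ratio gives the potential efficiency of whatever photosystem II still fluoresces, and does not test sustained flow under light.

Dark-adapt each sample for a fixed period of at least five minutes and read Fv/Fm. Then expose that sample to increasing light, for example in nine 20-second steps, reaching a level that saturates fresh material. At each irradiance E, record fluorescence F and the saturating-pulse maximum Fm′. Calculate the yield Y = (Fm′ − F)/Fm′ and the relative electron transport rate rETR = 0.5 × Y × E.

Claim activity only if transport is measurable. If it is not, verify the instrument with a filtered blank and active algae, and report transport as undetectable. Such cells may be dormant or dead.

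Ideally, collect curves from the first day onward. For dates without one, state only that variable fluorescence persisted.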